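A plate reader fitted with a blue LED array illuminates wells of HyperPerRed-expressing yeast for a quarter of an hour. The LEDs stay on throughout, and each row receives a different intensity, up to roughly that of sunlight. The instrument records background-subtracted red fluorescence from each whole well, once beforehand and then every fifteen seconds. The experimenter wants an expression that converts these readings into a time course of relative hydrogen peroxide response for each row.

A well's reading depends on its starting fluorescence F₀, the brightening A caused by oxidation, and the fraction B of probe that remains unbleached at intensity I:

F(t, I) = F₀ × A(t, I) × B(t, I).

Ordinary baseline normalization gives f = F/F₀ = AB, which still contains bleaching. A cannot exceed about 2, but B keeps shrinking, and does so faster as I increases. Their product can therefore hover near 1 for a couple of minutes and then fall, most steeply in the most strongly lit row, while peroxide is still increasing.

Fitting a decay to f cannot isolate B, because the fit also absorbs A. Instead, put wells expressing peroxide-insensitive C199S in every row. For these, A = 1, so f_control = B, provided both probes bleach alike. Hence:

R(t, I) = f_sensor(t, I)/mean[f_control(t, I)] = A(t, I).

A sensor that declines less than its control thus gives R > 1, a relative measure of peroxide. The plateau's duration rests on limited microscopy evidence, so determine it on your reader. Dimly lit rows may show a raw rise.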